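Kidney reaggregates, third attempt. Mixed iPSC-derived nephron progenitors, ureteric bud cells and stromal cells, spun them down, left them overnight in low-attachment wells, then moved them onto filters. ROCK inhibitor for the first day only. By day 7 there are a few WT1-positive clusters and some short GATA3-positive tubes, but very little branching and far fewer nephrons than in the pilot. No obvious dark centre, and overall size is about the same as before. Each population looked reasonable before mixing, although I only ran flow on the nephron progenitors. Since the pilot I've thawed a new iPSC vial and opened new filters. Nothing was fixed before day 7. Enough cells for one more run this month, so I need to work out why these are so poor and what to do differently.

My best bet is weak ureteric bud cells, since poor branching would also reduce nephron induction. The new vial could have shifted any of the three differentiations, though. Filters are less likely, and necrosis seems unlikely.

For the last run, I'll:

- Check bud cells for GATA3 and RET, stroma for FOXD1 and progenitors for SIX2 before mixing, remaking weak populations from pilot stock if available.
- Test buds alone in Matrigel with GDNF. Failure to branch points to them.
- Keep the pilot ratio, comparing untreated aggregates, added GDNF (100 ng/ml) and a one-hour, 5 µM CHIR pulse. Nephron rescue by CHIR would implicate weak induction.
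- Include old filters if any remain.
- Fix on days 1 and 3 to distinguish early cell loss from stalled growth.

If dissociated buds keep failing, I'll use intact tips.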